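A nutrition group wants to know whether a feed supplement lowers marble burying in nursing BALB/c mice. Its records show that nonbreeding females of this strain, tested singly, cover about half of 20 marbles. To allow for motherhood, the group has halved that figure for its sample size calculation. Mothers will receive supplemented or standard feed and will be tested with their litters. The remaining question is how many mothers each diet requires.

Start from how a count arises. Let B be the control mean and f the fraction of burying that the supplement removes. The expected difference is d = fB, and 80% power requires about n = 16 × (SD / fB)² mothers per diet. Because counts cannot be negative, d can never exceed B.

B depends heavily on who else is in the cage. In C57BL/6J mothers, expect about one marble with pups present, in familiar and unfamiliar cages alike. If BALB/c mothers behave similarly, even the halved baseline is several times too high, and a completely effective supplement could remove only about one marble. Raising B by removing the litter is therefore the essential step. The evidence comes from one strain and is thin, so measure B directly.

1. Standardize to six pups and test on postpartum day 10.
2. Assign untreated pilot mothers to testing with or without pups. Keep removed pups warm in another room, out of earshot, for a fixed time.
3. Give each mother 30 minutes on 5 cm of sawdust, add 20 marbles, and count those at least two-thirds covered after 20 minutes.
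4. Calculate R, the separated mean minus the pups-present mean. Where pups push counts near zero, R approximates the usable range.
5. Choose a worthwhile difference d within that range, and calculate n = 16 × (SD / d)² using the separated mothers' SD. A difference of one SD requires about 16 per diet.
6. Test both diets under separation. Verify that controls sit well above the floor, and compare activity and rotarod performance between the two groups of mothers.

The fraction f cannot be borrowed from nonbreeding females either. Repeated low-dose citalopram, for instance, can nearly eliminate burying in separated dams without affecting nulliparous mice. Select the supplement level in lactating animals, and describe the outcome as burying during pup separation.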